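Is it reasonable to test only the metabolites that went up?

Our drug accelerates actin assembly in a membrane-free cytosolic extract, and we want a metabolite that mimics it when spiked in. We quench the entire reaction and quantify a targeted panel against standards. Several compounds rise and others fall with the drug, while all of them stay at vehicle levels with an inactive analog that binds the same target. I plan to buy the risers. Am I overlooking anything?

Your plan is sound. Decreases deserve a place in an addition screen when intact cells might be exporting a signal, so that it falls inside while building up unnoticed in the medium. You measure an entire membrane-free reaction, which leaves no separate compartment for anything to escape into. A decrease there is a net loss, and adding that compound would oppose the drug's change. Your analog has already screened out shared responses. Buy the exact compounds that rose, titrate them into fresh extract, and measure actin assembly against vehicle.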